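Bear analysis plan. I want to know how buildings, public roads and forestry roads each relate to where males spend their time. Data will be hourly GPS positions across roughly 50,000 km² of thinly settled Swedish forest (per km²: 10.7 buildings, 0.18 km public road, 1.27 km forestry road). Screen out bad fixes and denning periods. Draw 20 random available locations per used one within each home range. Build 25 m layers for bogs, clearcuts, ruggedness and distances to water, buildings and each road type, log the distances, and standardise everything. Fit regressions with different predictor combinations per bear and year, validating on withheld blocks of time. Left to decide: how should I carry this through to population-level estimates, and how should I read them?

Let's follow a position from the bear to the final coefficient. First it must become a usable fix. Dense cover loses more fixes, so secluded beds may be underrepresented. Losses would have to be substantial and tied to infrastructure to reverse a result, which is unlikely if fix success is high. Surviving positions are compared with available points inside the home range, so the choice of where to establish that range is left behind.

Next, each position becomes a set of distances. Could the building effect end up credited to roads? Houses do follow public roads, but the densities imply rough spacings, if we draw parallel lines, of 5.6 km for public roads and 0.8 km for forestry roads. A male's range of hundreds of square kilometres should contain many forestry roads far from houses, plus isolated cabins and empty stretches of public road. Even a correlation of 0.6 inflates standard errors by only about 25%, whereas 0.9 more than doubles them. We can check variance inflation within ranges, but should expect separable effects.

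Finally, each bear-year becomes coefficients. Pooling only winning models would leave weak effects behind and mix differently adjusted estimates. We can use the withheld blocks to compare predictor sets, while taking coefficients from one common full model, standardised on a common scale.

We then pool those coefficients in a random-effects meta-analysis, with years nested within bears and uncertainties from resampling blocks of days. We report each mean, its interval and the variation between males. A positive distance coefficient means selection for places farther from that feature, holding the others constant, and a negative one means selection for nearer places. Because distances are logged, we should plot relative selection in metres, comparing, say, 100 m with 1 km. These estimates describe the average male's separate associations with buildings and each road type within his range during the active season, without establishing cause or absolute probability of use.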